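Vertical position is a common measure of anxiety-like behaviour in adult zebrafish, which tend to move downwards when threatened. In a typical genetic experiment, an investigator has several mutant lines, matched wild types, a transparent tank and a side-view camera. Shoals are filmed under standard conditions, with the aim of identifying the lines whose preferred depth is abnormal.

Record each line twice over: with the tank uncovered in the middle of the room, and with it surrounded and roofed by black panels and lit from within. Using only the enclosure seems tidier, but it can make a severe bottom-dweller look normal. Using only the open room can miss lines that rise to the surface when enclosed. Wild types may be indifferent to the change, so their behaviour cannot tell you which arrangement to trust.

Keep the tank and water depth constant and the brightness similar. Give shoals of ten five minutes to acclimatise, then film for ten, using fresh fish or a counterbalanced order. Average occupancy of each third of the water column for each shoal. Calculate D = mutant mean − wild-type mean, then D(exposed) − D(enclosed), with shoals as replicates. A negative requires intervals that exclude a meaningful effect in both arrangements.

This advice rests on one gene family in one laboratory, and shelter has not been separated from lighting or background. Check your own lines by watching their home tanks covered and uncovered.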